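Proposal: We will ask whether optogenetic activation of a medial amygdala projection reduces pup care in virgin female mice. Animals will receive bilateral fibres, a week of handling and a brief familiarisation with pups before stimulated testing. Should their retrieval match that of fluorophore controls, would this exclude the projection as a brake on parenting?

Review: It would not. One preparatory step exposes the animals to the task itself, and rehearsal can make a behaviour robust before anyone tries to disturb it. Familiarisation could thus shrink your effect and lead you to discard a real inhibitory pathway.

The precedent, though thinly supported, is perifornical urocortin-3 stimulation. It can fail to suppress parenting once a virgin has met pups just once without it, probably because she learns to care for them. Whether your projection behaves similarly is unknown.

Drop the familiarisation and keep the females pup-naive. Test ON, OFF, ON, for five minutes daily, with identically tested controls, and pilot an OFF-first group alongside. Weaker suppression in that group would support the concern. Analyse the group-by-session interaction, watching especially the second ON session, where the urocortin-3 deficit mainly appears.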